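Calcium can read about a fifth too low when sequential dual-energy CT scans of an abdomen are processed with software built for iodine. The software corrects for body size by the amount iodine needs, but calcium's signal changes less with size, so the correction overshoots.

Likewise, a warming chamber set to give C57BL/6J mice a fever-range temperature overheats C58/J mice, although they are cooler at rest. Their hyperactivity may add heat, but this is untested. In both cases, a setting has one subject's properties built in.

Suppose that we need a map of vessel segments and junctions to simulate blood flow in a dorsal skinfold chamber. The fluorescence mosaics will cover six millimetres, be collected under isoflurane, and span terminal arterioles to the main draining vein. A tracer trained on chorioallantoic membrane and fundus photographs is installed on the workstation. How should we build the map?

This tracer also comes tuned to other subjects, and will tend to impose their proportions. Its photographs correspond to the iodine and the standard strain, and the draining vein to the calcium and the new strain. The simulation could end up sending blood through channels that don't exist. Unlike the scanner, the tracer has no correction to switch off.

It can render one very thick vessel as an elaborate network, perhaps because the width and texture are unfamiliar, and can register one junction several times. Experience is limited, but branch counts can be about tenfold too high with normal total length and a convincing overlay.

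1. Define which vessels belong in the map.
2. Have one person mark junctions along the widest vessels, and in one fine-vessel region, before viewing any overlay.
3. Magnify the widest vessels first. Reject loops, parallel tracks and cross-links inside a lumen.
4. Confirm that each real fork has one marker.
5. If false junctions are common, trace the map manually.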